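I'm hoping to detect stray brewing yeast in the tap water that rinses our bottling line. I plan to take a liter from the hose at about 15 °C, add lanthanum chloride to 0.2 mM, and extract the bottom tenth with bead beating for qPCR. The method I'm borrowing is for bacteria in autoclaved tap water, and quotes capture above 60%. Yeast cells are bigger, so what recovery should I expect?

I wouldn't count on that figure. You're changing the organism, but also the history of the water. Any technique that makes a precipitate in place depends on what is already dissolved there, and performance in a heat-treated sample may not survive a move to an untreated one. A larger target doesn't guarantee that a good precipitate will form.

For bacteria, lanthanum alone can go from good capture in autoclaved tap water to no enrichment in fresh, probably because of limited alkalinity. Your hose water could do the same. Yeast may partly settle unaided, so I can't give a number, but I suspect you'd recover less than you hope and might pass a contaminated rinse.

The remedy for bacteria is 20 mM sodium bicarbonate (1.68 g per liter), dissolved before the 0.2 mM lanthanum. Moving the pH around between 7 and 9 doesn't help. Even among bacteria the gain varies widely, so treat it as something to test for yeast.

Spike unautoclaved hose water with your strain, and run replicates at 0, 10 and 20 mM bicarbonate. Measure concentration times volume in both phases. If the treatment suits yeast, the bottom tenth should hold more than 60% of the total. If it doesn't, collect the cells on a membrane.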